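How can a bacterium feed on the iron-binding protein transferrin without a receptor for it? Probably some iron escapes and enters by another transporter. Unless the plate contains enough chelator to trap that iron, the receptor appears unnecessary.

The enzyme DsbA is similarly underrated. It forms disulfide bonds in proteins, but in aerated cells lacking it, some still become bonded, probably by direct oxidation. Both endpoints can be reached by a detour.

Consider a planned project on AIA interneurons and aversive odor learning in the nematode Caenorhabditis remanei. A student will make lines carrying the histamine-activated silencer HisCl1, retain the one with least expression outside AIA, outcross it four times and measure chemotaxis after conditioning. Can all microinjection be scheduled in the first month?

The timetable rests on one narrow block and one downstream measurement. If a detour exists, the blocked route will seem idle. Neighboring neurons could serve as the spare transporter does, leaving the student with normal learning, a mistaken rejection of AIA and no other lines.

This needs testing in C. remanei. In C. elegans, acute silencing with AIA-restricted HisCl1 lines spares aversive butanone learning, probably through compensation, whereas a broader gcy-28d line almost removes it. The student should retain broad lines, compare them early with the narrow one, and book a second round of injections. That round introduces sense and antisense HisCl1 RNA into AIA in any broad line with a defect, to test whether learning recovers on histamine.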